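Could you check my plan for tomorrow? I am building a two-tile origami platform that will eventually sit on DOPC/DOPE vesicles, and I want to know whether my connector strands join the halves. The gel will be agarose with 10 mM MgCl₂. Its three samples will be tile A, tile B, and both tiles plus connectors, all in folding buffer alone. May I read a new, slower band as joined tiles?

Yes, you may. Magnesium complicates shifts when vesicles are present, because origami can then adsorb to them without anchors. Your three samples contain no lipid, so that cannot explain a slower band.

When you reach the vesicle stage, test anchor-free platforms with and without them, since the effect has only qualitative backing and isn't uniform across labs.

Tomorrow, keep the 10 mM MgCl₂ to protect the tiles and run the lanes side by side. Take a distinct slower band, accompanied by weaker single-tile bands, as evidence of joining.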